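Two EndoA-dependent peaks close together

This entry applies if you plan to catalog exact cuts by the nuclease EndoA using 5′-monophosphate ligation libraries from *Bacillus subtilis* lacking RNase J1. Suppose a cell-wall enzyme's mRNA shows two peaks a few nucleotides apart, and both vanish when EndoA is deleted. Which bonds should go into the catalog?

Do not enter two cuts yet. EndoA leaves a 5′-hydroxyl that ligation misses. In this mutant, its monophosphate peaks lie two nucleotides downstream, and one cut can also give peaks displaced by four or more. Deleting EndoA removes all of them. Subtracting two from each could therefore invent a site.

1. Calling the first nucleotide after a cut +1, compare +1 and +3 at the glmS ribozyme and at expressed EndoA recognition sites, including yours. Leave sites where +1 dominates uncorrected. If later positions dominate, or no peak appears, continue.
2. Run end-enriched RNA sequencing (Rend-seq), with 25 seconds of fragmentation and 15–45-nucleotide fragments. Its cDNA circularization recovers +1, although shifted ends can appear as well.
3. Map upstream 3′ ends, which stay at the cut. Use Rend-seq with T4 polynucleotide kinase dephosphorylation in a strain lacking PNPase, RNase R, RNase PH and YhaM.

If Rend-seq is unavailable, phosphorylation before ligation is worth trying first, provided you can show that it restores +1 at glmS.

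Enter one cut for each abutting pair of 3′ and 5′ ends.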